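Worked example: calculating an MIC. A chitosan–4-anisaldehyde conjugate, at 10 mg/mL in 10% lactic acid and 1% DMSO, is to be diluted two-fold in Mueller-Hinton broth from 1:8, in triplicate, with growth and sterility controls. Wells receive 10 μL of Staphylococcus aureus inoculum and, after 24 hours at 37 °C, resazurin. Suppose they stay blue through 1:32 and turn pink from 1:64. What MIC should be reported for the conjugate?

Your last blue well, 1:32, corresponds to about 0.31 mg/mL conjugate, ignoring the small inoculum volume. However, it also contains about 0.31% lactic acid, roughly 35 mM. Mueller-Hinton broth is weakly buffered, so I would roughly estimate a pH of 4 to 4.5, where much of the acid is undissociated and enters cells. That can stop S. aureus by itself. At 1:64, the acid halves and the pH rises, so growth could plausibly resume there with no conjugate present. Neither your growth control nor your sterility control would reveal this.

The DMSO, at about 0.03%, is far too dilute to matter. The acidic stock can, however, hydrolyse the conjugate's imine bonds, so the wells may partly contain chitosan and free anisaldehyde.

You shouldn't report an MIC for the conjugate from this plate. You can say that the acidic formulation inhibited growth at 1:32, nominally 312.5 μg/mL, with lactic acid the likely cause. Run the vehicle alone through the same dilutions and measure the pH. Then retest a freshly prepared stock in minimal acid, in broth buffered near pH 6, checking solubility and including pH-matched vehicle and unmodified chitosan. An MIC belongs to the conjugate only where the matched vehicle permits growth.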